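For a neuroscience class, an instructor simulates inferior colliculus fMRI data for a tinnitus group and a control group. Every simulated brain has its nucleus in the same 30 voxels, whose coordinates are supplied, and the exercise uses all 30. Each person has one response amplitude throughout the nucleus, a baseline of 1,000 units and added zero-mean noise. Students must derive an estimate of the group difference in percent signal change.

Average the supplied voxels and compare the groups directly. A response of a percent produces the voxel coefficient β = 1,000 × a/100 + noise. Because the noise has zero mean, 100 × mean(β)/1,000 estimates a without bias.

With real scans, uncertain outlines and peak selection can add a bias b, making the expected group difference Δa + Δb. Outlines then need varying, because patients' bias may differ from controls' bias.

Here, everyone's true nucleus is known and used whole, so Δb = 0. Subtract the group means and report the ordinary two-sample confidence interval.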